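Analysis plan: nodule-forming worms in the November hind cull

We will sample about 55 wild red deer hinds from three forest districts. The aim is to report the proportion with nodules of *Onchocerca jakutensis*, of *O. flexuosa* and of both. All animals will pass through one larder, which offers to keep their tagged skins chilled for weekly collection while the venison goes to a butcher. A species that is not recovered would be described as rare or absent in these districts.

A result drawn from the chilled skins could wrongly call *O. flexuosa* absent and score mixed infections as *O. jakutensis* alone. When red deer are skinned, *O. jakutensis* nodules adhere to the hide and *O. flexuosa* nodules remain on the carcass, chiefly in the back-muscle fascia. This is known from direct observation of visibly infected deer, without counts by surface, so it supplies no correction factor for skins. The two species probably lie on opposite sides of the layer that parts during skinning.

1. Access. A sampler will attend skinning and match each hide to its carcass by tag.

2. Search. On every hind, we will inspect the inner hide over the lower back and thighs. We will then inspect the carcass fascia from shoulder blades to sacrum and over the thighs, whatever the hide shows. Nodules will be labelled by animal and surface.

3. Recovery. Nodules will be digested at 58 °C in 10% v/v subtilisin solution, pH 8.0, containing 2 drops of Mollescal-C per 10 ml. Small nodules will receive 2 hours initially.

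4. Identification. Freed worms will be fixed in 70% ethanol and identified under the microscope. We will confirm species by sequencing nd5, which mostly agrees with morphology but can expose an overlooked infection.

5. Calculation. For each district, the number of hinds with nodules of a species on either surface will be divided by the number searched on both. The proportion with both species will use the same denominator.

6. Reporting. Figures will describe infections detected through nodules, since *O. flexuosa* can be present without its nodules being found. *O. skrjabini* forms none and falls outside this outcome.

We will replace the weekly skin collection with attendance on skinning days, and release each carcass to the butcher once its fascia has been searched.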